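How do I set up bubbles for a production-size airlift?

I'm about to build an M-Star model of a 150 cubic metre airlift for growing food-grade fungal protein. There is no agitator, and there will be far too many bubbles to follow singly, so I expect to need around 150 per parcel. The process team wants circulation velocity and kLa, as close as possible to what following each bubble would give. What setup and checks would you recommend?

Set the third-law coupling exponent to 1, fall back to 0.9 if that is unstable, and use the smallest parcels your hardware allows.

The exponent, n, determines how hard a parcel of N bubbles pushes: N^n times as hard as one bubble. For N = 150, the default of 0.5 gives a factor of about 12, whereas 0.9 gives about 91 and 1 gives the full 150. With no agitator, that force is what drives your loop. Enlarging default parcels lowers velocity and raises kLa in industrial airlifts as well as pilot ones, so a healthy kLa is no assurance of correct flow. At pilot size, parcels of 50 cost about half the velocity for a kLa change near 5%, though your percentages may differ.

Work through it like this:

1. Run at the default and save time-averaged liquid velocity and kLa.

2. Raise n to 1, touching nothing else. Clearly faster circulation means the exponent was throttling the flow.

3. Watch the solution, including the free surface. Full coupling can go unstable at this scale. If it does, use 0.9, which runs in an industrial airlift at your parcel size and gives higher velocities than the default. Don't present that as complete recovery.

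4. Build a reduced case in which N = 1 is affordable, and test your parcel settings against it for velocity and for kLa independently. Large parcels can get the first right while underestimating the second.

5. Bring in plant measurements wherever possible. Reduced coupling may partly imitate swarm effects, and higher is not always more realistic. In an industrial bubble column, the default can get overall mixing time about right while n = 1 produces an unstable surface and implausibly quick mixing.

Use the highest stable exponent up to 1 to approach individual tracking, and where plant data favour another value, use that one for plant predictions.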